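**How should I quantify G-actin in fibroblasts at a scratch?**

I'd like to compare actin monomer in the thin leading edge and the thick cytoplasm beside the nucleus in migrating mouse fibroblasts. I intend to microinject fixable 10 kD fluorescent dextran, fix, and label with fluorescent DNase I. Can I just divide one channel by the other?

**Best answer:** That corrects for thickness, but staining that isn't soluble monomer stays in the numerator. Cultured Aplysia growth cones lose most peripheral DNase I staining when extracted alive, whereas their thick centers keep a greater proportion. A similar pattern in your fibroblasts would distort the comparison.

Take two matched coverslips. Fix one before permeabilizing. Extract the other alive with 1% Triton X-100 for 3–5 minutes in a cytoskeleton-stabilizing buffer at mammalian osmolarity, then wash and fix. Use 5 µg/mL DNase I and identical imaging for both. After subtracting background, divide the extracted mean by the fixed-first mean in each region.

If those fractions are low or alike, your ratio stands. If not, report them and repeat with longer extraction and a detergent-resistant mitochondrial marker. Don't subtract a residual that is still dropping. For a stable one overlapping the marker, try masking mitochondria in labeled, fixed-first cells and recalculating.

**Comment:** Will masking definitely sort it out in my cells?

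**Reply:** No, it's an unproven fix based on a suspected cause. Run the coverslip pair now, and mask only if a stable residual sits on mitochondria.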